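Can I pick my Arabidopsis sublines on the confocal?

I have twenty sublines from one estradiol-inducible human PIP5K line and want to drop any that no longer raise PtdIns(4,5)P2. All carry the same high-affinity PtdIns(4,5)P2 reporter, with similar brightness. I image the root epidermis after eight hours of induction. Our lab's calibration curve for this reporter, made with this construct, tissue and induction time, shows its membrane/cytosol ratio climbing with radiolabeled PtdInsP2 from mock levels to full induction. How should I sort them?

Most people would induce the seedlings and keep the sublines whose reporter moves to the membrane, and here that is the right approach.

It goes wrong when the reporter has never been shown to detect the lipid made by that perturbation. PH(PLC)-CITRINE in Arabidopsis roots can stay cytosolic even when an induced human kinase produces a great deal of PtdIns(4,5)P2. Screening with it can discard good lines, so each line needs a lipid measurement. Higher affinity alone would not settle the matter, and neither would a response to salt.

Your calibration does settle it. It ties this reporter to measured lipid with the same kinase, tissue and timing, across the range you need. You can go ahead with imaging.

1. Grow the sublines together, at the age used for the calibration. Include a known responder and the reporter-only parent.
2. Treat several seedlings from each with estradiol or solvent for eight hours. Stagger the starts so that imaging delays do not lengthen the induction.
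3. Image the same epidermal zone with the calibration settings, avoiding saturated pixels.
4. Subtract background and divide plasma membrane intensity by adjacent cytosolic intensity. Average the cells within each root, and treat roots as your replicates.
5. Divide each subline's mean induced ratio by its mean mock ratio. Keep those that rise reproducibly beyond the parent's response and have parent-like mock values.
6. Drop the sublines that stay flat while the known responder works, and repeat any borderline ones.

There is no need to radiolabel all twenty. Use the curve if you want to estimate the size of a lipid change, because the image ratio need not be proportional to it. You would need to validate again if you changed the reporter, the tissue or the way you raise the lipid.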